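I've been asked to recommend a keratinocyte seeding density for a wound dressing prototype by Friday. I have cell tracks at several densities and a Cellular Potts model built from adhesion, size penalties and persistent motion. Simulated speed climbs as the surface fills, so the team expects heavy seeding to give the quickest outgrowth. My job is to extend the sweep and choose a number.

I should rerun the existing densities with connectivity enforced, changing nothing else, before choosing anything. Size penalties can let propelled cells shatter and leak through their neighbours, inflating speed exactly where we hope to seed. With whole cells, crowding might slow migration instead.

I'll view dense runs coloured by cell and count disconnected pieces, allowing for periodic borders. I'll also verify that constrained single cells still crawl realistically. Speed climbing without persistence would deepen my suspicion. If the advantage goes away with the fragments, that curve cannot justify heavy seeding.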